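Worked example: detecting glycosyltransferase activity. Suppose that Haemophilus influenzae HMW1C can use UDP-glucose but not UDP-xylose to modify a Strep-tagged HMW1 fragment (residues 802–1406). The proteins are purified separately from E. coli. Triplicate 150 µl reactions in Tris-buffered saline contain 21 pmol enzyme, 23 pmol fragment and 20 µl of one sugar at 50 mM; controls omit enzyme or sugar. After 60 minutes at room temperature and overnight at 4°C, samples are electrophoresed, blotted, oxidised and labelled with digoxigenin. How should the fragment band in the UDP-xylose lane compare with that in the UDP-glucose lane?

I first ask what makes the band visible. Oxidation converts neighbouring hydroxyls on attached sugars into aldehydes, which take up the digoxigenin label. Glucose attached to the fragment provides those hydroxyls. Each donor is present at about 6.7 mM, a vast excess over roughly 0.15 µM fragment, and nearly equimolar enzyme has ample time to act.

Could the xylose lane label anyway? The fragment was made separately from HMW1C in E. coli, so it should start unglycosylated, and free UDP-xylose will be removed by electrophoresis and washing. Any background from the protein itself should also appear in the omission controls.

I also wonder whether a tagged, truncated substrate gets modified at the sites used in living bacteria. The stain can't tell me, but glucose at any accessible site would give a signal, and different sites wouldn't turn an unusable donor into a usable one. That limits conclusions about location without changing this comparison.

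I therefore expect a clearly labelled fragment band with UDP-glucose, possibly migrating slightly more slowly, and no band above background with UDP-xylose. The xylose lane should resemble the no-enzyme and no-sugar controls, although a protein stain would show that the fragment is present.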